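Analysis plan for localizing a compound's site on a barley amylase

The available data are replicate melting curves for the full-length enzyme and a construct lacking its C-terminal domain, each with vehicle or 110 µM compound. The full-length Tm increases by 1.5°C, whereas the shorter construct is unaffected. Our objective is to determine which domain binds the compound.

Loss of so small a shift will not suffice for assignment, since detergents can behave identically. Both constructs will also receive 110 µM CHAPS under matched conditions. We will compare ΔTm, defined as treated minus vehicle Tm, between additives, with replicate uncertainty. Matching profiles will count as inconclusive. Evidence from other laboratories is inconsistent, and detergents can move Tm either way, so the analyst must verify the sign and magnitude for this enzyme. A domain will be named only if independent titration shows saturation with credible stoichiometry and the construct results concur.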